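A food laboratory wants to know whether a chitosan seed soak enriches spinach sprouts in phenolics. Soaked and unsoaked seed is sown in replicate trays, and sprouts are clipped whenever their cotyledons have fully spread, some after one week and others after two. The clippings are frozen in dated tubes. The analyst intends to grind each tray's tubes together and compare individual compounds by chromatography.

Let early sprouts supply dry mass a at concentration E, and late sprouts supply mass b at concentration L. Grinding them together gives

C = (aE + bL)/(a + b) = (1 − w)E + wL, where w = b/(a + b).

Equal appearance does not make E equal L, and they can differ severalfold. Using subscripts 0 for control and 1 for soaked, subtraction gives

C₁ − C₀ = (1 − w₀)(E₁ − E₀) + w₀(L₁ − L₀) + (w₁ − w₀)(L₁ − E₁).

The first two terms are responses within cohorts, which may differ or cancel. The last reflects changed proportions. Suppose E = 1 and L = 3 under both treatments. Moving w from 0.25 to 0.40 then raises C by 20%, although neither cohort changed.

C alone cannot separate these terms. Therefore, dry, weigh and assay each tray's early and late clippings separately. Fit soak, cohort and their interaction, with tray random, and report effects within cohorts together with w.

The algebra is exact, but evidence on how far E and L differ is sparse, so measure both in this lot.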